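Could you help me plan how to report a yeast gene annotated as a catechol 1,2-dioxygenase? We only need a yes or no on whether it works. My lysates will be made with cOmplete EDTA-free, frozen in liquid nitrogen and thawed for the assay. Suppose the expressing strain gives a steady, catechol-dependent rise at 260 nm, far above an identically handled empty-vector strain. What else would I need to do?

Activity lost during handling can hide a working gene, but it cannot create a positive. That cocktail and liquid-nitrogen freezing can each remove most or all of the activity of the yeast enzyme Acdo1p, so a flat trace would call for a repeat with fresh, unfrozen, cocktail-free lysate. In your case, the rate would already be well above the empty vector's, and you are asking only whether the gene works. Subtract the control rate, describe how the samples were prepared, and report the gene as active on that result.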